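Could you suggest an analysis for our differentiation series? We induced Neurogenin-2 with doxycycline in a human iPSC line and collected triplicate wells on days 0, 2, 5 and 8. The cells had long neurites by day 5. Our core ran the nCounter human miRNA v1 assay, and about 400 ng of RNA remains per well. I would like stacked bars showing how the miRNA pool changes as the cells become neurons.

Spend some of that RNA on miR-124 qPCR before plotting. It can dominate induced neurons yet go undetected by v1. Omitting a share f inflates all the others by 1/(1 − f), so missing half the pool doubles every remaining segment.

1. List the other miRNAs you expect at each stage, and add any with absent or background counts to the plate.
2. Include at least two anchors that both platforms can quantify. Try miR-302a and miR-96, using each only on days when it is well above background.
3. Normalize counts to the positive controls. Check that fold changes of detected miRNAs match ΔΔCq results referenced to 5S rRNA.
4. For each well and anchor, estimate a missed target as anchor counts × 2^(anchor Cq − target Cq).
5. Replace the failed reading with the average, rebuild totals and shares, and label that segment as qPCR-derived.

Report the spread between anchors, since the conversion assumes similar assay efficiencies. Evidence for this gap is limited, and running synthetic miR-124 on the panel would test it directly. Keep the original counts if they track miR-124 properly or qPCR finds little.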